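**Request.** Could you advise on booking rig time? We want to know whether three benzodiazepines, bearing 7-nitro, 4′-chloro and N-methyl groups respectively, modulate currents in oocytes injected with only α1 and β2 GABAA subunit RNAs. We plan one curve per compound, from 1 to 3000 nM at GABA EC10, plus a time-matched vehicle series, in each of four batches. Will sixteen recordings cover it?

**Reply.** Each curve gives one overall response, and an overall response can hide a component when the others behave differently. Extracts of unsynchronized cells can similarly miss a signalling excess confined to the phase just before division.

With 4′-chloro compounds, the concern is that potentiation at the classical benzodiazepine site probably can offset inhibition elsewhere. Flat curves then need repeating with flumazenil, which could double a booking. But that site forms between an α and a γ subunit, and your receptors contain no γ. There is no classical-site potentiation for flumazenil to remove, so inhibition that it would otherwise mask should show directly.

Book the sixteen recordings, with no flumazenil series. Divide each response by that to GABA alone, correct against vehicle, and report flat curves as no detectable modulation at α1β2.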